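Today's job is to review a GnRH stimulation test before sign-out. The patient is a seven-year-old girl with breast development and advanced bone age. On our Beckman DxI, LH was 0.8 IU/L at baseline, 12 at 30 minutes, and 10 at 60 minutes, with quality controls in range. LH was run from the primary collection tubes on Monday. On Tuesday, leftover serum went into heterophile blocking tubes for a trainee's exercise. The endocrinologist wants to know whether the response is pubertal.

A large LH jump on a DxI, with blocking tubes mentioned in the paperwork, makes me check the order of events. Serum that has been through those tubes can read many times too high on this assay, perhaps through a reaction between the blocker and the anti-mouse antibodies on the particles. That requires the blocker to be in the serum when it is measured. These results came from primary tubes a day before the exercise, so it cannot have touched them.

I can interpret the test as usual. I will confirm the collection times, take the highest stimulated LH, and compare it with our assay's decision limit, which is commonly around 5 IU/L. The peak of 12 is comfortably above that. The 60-minute value supports it, and both fit the girl's examination and bone age.

I will sign out Monday's values as a pubertal response and leave the diagnosis to the endocrinologist. Nothing about the later handling of the leftovers calls for a second analyzer or a repeat test.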